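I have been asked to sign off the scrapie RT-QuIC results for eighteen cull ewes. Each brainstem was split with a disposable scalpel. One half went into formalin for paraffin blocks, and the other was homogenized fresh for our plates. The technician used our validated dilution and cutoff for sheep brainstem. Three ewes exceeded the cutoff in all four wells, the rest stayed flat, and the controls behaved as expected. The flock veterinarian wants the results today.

Curves like these arise when prion seeds convert recombinant substrate into amyloid, which binds thioflavin T and fluoresces. Four rising wells at a validated dilution, with sound controls, ordinarily mean a positive animal.

Do the paraffin blocks change that? They would if our homogenates had come from them. Dewaxed brain loaded at 10⁻² or 10⁻³ can give signal in true negatives, and prions picked up from a microtome can make a false result repeat. I would then want suspect blocks trimmed with one new blade and recut with another, and calls made at a single dilution established against dozens of fixed negatives.

But the plates received the fresh halves. That tissue never met wax, solvent or a microtome, and it is the material our settings were validated for. I have no reason to recut anything or to borrow a dilution meant for fixed brain.

I will make the routine check of animal numbers against the plate map, report three positive and fifteen negative, and send the usual notifications today.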